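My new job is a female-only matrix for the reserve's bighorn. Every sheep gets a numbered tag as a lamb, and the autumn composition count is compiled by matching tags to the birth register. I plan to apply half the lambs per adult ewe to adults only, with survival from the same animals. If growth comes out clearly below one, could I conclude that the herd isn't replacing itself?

I'm dividing by one age class, and that can mislead when others get mixed into it. They lower the rate, and then go missing when I multiply back. In ordinary sheep surveys, yearlings of both sexes probably inflate the ewe count this way, which can create a false decline. That is the reason for pooling all yearlings with ewes and applying the ratio twice to yearling females.

But the mixing requires someone to judge age from appearance. Our ages come from the register, so a yearling remains a yearling however much it resembles its mother.

An interval wholly below one would therefore mean that these rates don't sustain the herd. I'll use lambs per adult ewe, halved and applied to adults, with no pooling or doubling.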